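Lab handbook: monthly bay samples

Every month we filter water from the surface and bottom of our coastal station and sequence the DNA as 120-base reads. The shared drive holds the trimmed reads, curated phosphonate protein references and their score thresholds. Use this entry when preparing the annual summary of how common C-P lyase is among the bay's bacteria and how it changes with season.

1. **Search phnI, phnJ and phnM separately, after checking that reference carriers have all three.** Despite curation, one gene can read about tenfold too high relative to its partners, probably through false matches.

2. **Divide each gene's hits by its length and mean copies per carrier, then by average hits per length for several universal single-copy genes.** This gives comparable cell fractions and allows for extra phnM copies.

3. **Check that the fractions match in every sample.** Required partners should differ only by about the counting error and single-copy gene scatter. Never skip this step.

4. **Compare best-hit taxa and recount those common to all subunits.** True carriers should contribute to each.

5. **Probe excess hits with higher identity thresholds, a general database, coverage plots and contig context.** The cause needs checking, since sparse references can also hide real reads.

6. **Accept a seasonal pattern only when all three show it.** Two can be misled by the same lineages.

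7. **List all unresolved values, provisionally favoring lower ones with sensible taxonomy.** Background adds hits. Label the figures as genetic potential, because activity was not measured.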